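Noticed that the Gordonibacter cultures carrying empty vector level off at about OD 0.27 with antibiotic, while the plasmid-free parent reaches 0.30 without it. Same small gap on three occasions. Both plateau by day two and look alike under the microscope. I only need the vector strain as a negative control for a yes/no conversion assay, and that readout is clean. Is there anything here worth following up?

No, there's nothing here that needs following up. A 10% lower plateau is an ordinary cost of carrying a plasmid and growing with antibiotic, and you'd expect it to be reproducible. With the same timing, normal morphology and a clean readout, your control is doing its job.

Grow the empty vector and test strains with the same antibiotic, inducer and incubation time, note their final ODs, and carry on with the assay.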